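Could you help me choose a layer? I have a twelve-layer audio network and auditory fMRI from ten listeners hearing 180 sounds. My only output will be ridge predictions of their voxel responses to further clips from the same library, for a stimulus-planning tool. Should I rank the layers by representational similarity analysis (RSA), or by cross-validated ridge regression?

You would be picking a winner with one of two defensible scores, and a winner that is stable under one score can lose under another. That misleads people when their conclusion is meant to hold beyond the score they used. It affects claims that a brain region corresponds to a layer: regression can discount features the brain lacks, RSA counts them, and the two often select different layers.

They may well do so in your data. But your only product is a set of ridge predictions, so held-out ridge accuracy measures exactly what you need. RSA's preference for another layer would not make that layer predict better.

Use ridge alone. Choose the layer and penalty by cross-validation, measure accuracy on sounds kept out of that choice, and build the tool from the winner.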